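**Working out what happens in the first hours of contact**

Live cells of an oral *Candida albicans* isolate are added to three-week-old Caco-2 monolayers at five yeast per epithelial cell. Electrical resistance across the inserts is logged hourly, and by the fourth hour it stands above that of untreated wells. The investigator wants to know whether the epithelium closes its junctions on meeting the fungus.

Resistance reflects junctions plus a nonspecific yeast effect lasting roughly six hours, possibly from surface buildup. The total can rise while junctions open, so measure tracer passage instead.

Add 1 mg/mL Lucifer Yellow apically with the yeast, and read basal fluorescence, F, initially and hourly for at least seven hours. Subtracting F(0) isolates transported dye. Healthy layers also pass some, which gives:

Relative flux = 100 × (treated F(t) − F(0)) / (control F(t) − F(0)).

Values reliably below 100 support tightening. Those above indicate leakage, implicating junctions if cells remain intact. Early null results are inconclusive.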